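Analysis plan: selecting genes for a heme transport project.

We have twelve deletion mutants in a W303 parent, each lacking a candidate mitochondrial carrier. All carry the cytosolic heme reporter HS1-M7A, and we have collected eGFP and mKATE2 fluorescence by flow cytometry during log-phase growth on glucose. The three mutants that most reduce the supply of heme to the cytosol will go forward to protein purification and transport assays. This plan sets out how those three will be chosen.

We will not rank mutants on the existing data alone. The familiar 20-50% occupancy of M7A comes from S288C derivatives, whose HAP1 allele is defective. W303 has functional Hap1 and much less free heme, so M7A is usually nearly empty. A real supply defect could look normal, and we would purify proteins picked by noise.

1. We will confirm the HAP1 genotype of the parent and mutants.

2. We will introduce the high-affinity sensor HS1 as the intended ranking readout. It should be roughly 70% occupied, leaving room to fall.

3. We will calibrate both sensors in each strain. With R as eGFP/mKATE2, heme-depleted cells give R_empty, and permeabilized, hemin-saturated cells give R_full. Occupancy is (R − R_empty)/(R_full − R_empty).

4. Before committing, we will read both sensors in untreated parent cultures and keep the one whose downward range most clearly exceeds replicate noise. This check matters because the W303 baselines are thinly supported, the advantage of HS1 is inferred from them, and M7A sometimes reaches about 40%.

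5. We will treat a few percent M7A occupancy as normal if HS1 is substantially loaded. If occupancy is unexpectedly high, we will consider peroxide, which mobilizes heme, and assay catalase activity.

6. We will rank mutants by their drop in occupancy from the parent, with uncertainty from independent cultures. We will not convert to concentration, which requires assumptions about sensor affinity and heme oxidation state.

7. We will measure total heme separately, since total and free heme can move in opposite directions.

8. Any follow-up of delivery rates will use matched HAP1 genotypes, because losing Hap1 itself slows the arrival of new heme in the cytosol.

The three largest decreases that clearly exceed noise will go forward. If fewer qualify, we will advance fewer.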